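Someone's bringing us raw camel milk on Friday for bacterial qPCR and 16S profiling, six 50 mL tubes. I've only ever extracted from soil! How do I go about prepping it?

Pellet the bacteria, wash away the fat and protein, and use your soil kit. A bead-beating kit such as PowerSoil Pro works well on milk pellets, with an added enzyme step for profiling.

1. Have the milk brought on ice and process it within 24 hours. Raw camel milk can carry Brucella, Coxiella and, in some regions, MERS coronavirus, so agree containment with your biosafety officer before Friday. Expect at least a class II cabinet and sealed rotors.

2. Mix each tube well and take 10 mL. Freeze the remainder in aliquots at minus 80 °C.

3. Spin at about 10,000 g for 15 minutes at 4 °C. Remove the fat with a sterile swab and pipette off the liquid. Camel cream separates poorly, so spin again if needed.

4. If the pellet is bulky and white, that is casein. Resuspend it in 5 mL of 50 to 100 mM EDTA, pH 8, mix for 10 minutes and respin.

5. Wash in 1 mL of sterile PBS, spinning at 13,000 g for 5 minutes.

6. Digest with lysozyme and mutanolysin at 37 °C, then proteinase K at 55 °C, for 30 minutes each, since beads alone can underrepresent staphylococci and streptococci. Add the kit's lysis buffer, transfer to the bead tube and follow the usual protocol. Elute in 50 µL.

7. Quantify by Qubit, then run qPCR neat and diluted tenfold. A shift well below 3.3 cycles suggests inhibition.

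Expect much less DNA than from soil, and much of it will be camel. Host depletion is usually unnecessary for these assays, so judge samples by their 16S qPCR signal relative to the blank.

Contamination matters far more at this biomass. Use fresh reagents away from your soil bench, carry a PBS blank through every step, and sequence it alongside a whole-cell mock community. Beating intensity can skew profiles, so if proportions matter, compare gentle and hard beating on a mock that includes Gram-negatives and Corynebacterium, and choose whichever best matches its known composition. If the milk's signal is weak, repeat with 30 to 40 mL.

If Friday gets tight, freeze the washed pellets and extract next week. Freezing whole milk also works, provided you treat all six alike.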